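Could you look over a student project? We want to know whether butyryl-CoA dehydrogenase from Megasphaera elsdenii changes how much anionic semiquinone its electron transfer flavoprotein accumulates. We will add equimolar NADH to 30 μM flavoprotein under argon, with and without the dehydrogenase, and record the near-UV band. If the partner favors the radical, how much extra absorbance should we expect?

The usual approach converts absorbance to radical using free-protein spectra, but extra radical need not give extra absorbance. With Acidaminococcus fermentans EtfAB, the dehydrogenase raises the yield while 377 nm barely moves, probably partly because binding weakens the radical's absorbance. For your pair, that is a risk to check. Make semiquinone with dithionite, add the partner, and compare with the summed separate spectra. If they agree across the relevant redox states, fit normally. If they differ, or your trace is unexpectedly flat, count radicals by calibrated electron paramagnetic resonance with and without the partner.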